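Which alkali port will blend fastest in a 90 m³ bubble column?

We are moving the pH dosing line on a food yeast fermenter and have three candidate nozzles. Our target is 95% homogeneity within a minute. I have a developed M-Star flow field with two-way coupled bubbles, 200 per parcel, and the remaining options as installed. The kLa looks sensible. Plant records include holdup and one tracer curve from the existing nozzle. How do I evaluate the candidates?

Most people would release a virtual tracer at each nozzle in the saved flow field. Those blend times would inherit any error in circulation, however. M-Star's default has been to scale parcel force as N^n with n = 0.5, so your 200 bubbles act like 14. Just 50 per parcel can halve liquid speed with little sign in kLa.

Settle n, the third-law coupling exponent, first. Try 1 with the smallest affordable parcels. This recovers individual-bubble velocities in pilot equipment, but at your size it may destabilize the surface or drive local gas fractions above one. If so, try 0.9, remembering that N^(n−1) leaves only about 60% of the force at N = 200. Run several parcel sizes at that exponent and fit mean velocity to U = U₁N^β. Treat U₁ as only a rough estimate of individual tracking.

Next, test your chosen N and n against the plant's holdup and tracer curve. A lower exponent might mimic real swarm effects, though one matching blend time cannot validate flow near the nozzles. Finally, compare the ports, and see whether the winner meets your target across the plausible settings.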